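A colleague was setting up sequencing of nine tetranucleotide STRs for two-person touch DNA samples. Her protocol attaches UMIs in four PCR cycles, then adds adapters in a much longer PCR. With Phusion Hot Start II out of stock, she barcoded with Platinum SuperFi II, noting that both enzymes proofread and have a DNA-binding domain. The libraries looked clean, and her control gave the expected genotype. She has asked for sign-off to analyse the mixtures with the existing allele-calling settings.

I would not approve those settings yet. Stutter comes from strand slippage, which neither proofreading nor a binding domain reliably predicts. This swap could roughly double the reads that are one repeat short. A single-source control would still type correctly, while a mixture could gain false minor alleles.

The brevity of barcoding offers little protection. A molecule that slips there can found an entire UMI family, so consensus lowers stutter but tends to leave the ratio between enzymes intact.

Once Phusion arrives, she should barcode the same known single-source DNAs with each enzyme, keeping the adapter polymerase fixed. After checking the share of reads assigned to STRs, she should divide n−1, n+1 and other erroneous reads separately by all assigned reads at each locus. She should repeat this on consensus reads, requiring at least three reads per family, and set thresholds for whichever enzyme she keeps. The existing libraries need SuperFi II thresholds in either case.

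The doubling rests on limited evidence and may vary with lot, so simply multiplying the old thresholds by two will not do.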